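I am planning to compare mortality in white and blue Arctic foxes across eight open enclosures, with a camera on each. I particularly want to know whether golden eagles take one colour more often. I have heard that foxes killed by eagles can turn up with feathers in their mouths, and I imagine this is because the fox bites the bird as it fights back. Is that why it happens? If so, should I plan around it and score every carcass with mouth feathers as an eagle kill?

Some captive Arctic foxes killed by golden eagles do have feathers in the mouth, both adults and juveniles, and even when little of the body is left. Biting is a possible explanation, but it has not been demonstrated. The eagle might leave feathers while feeding, or corvids might while scavenging. We do not know how often merely scavenged foxes have them, so plan to look for feathers without scoring kills from them.

Your more important precaution is to look beyond the skull. Some of these victims have punctures across the back of the neck and shoulders, most likely from talons, and no skull punctures at all. Use the same procedure for both colours:

1. Collect carcasses quickly, as most of a fox can disappear in around four hours. Photograph tracks and secure the camera files.
2. Record whether the jaws are shut, open them, and store any feathers separately for identification.
3. Inspect the skull, then skin the back of the neck and shoulders. Record punctures and the trauma surrounding them.
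4. Assign the cause from wounds, tracks and images, using feathers as a reason to search harder.
5. Leave unclear cases undetermined. An empty mouth does not clear an eagle, and neither does a stripped carcass without talon marks.

If you have frozen carcasses whose causes of death are independently known, you can test the feathers yourself. Open the mouths of eagle kills and of foxes that eagles only fed on, and have any feathers identified. If eagle feathers appear in the kills alone, admit them as supporting evidence. If they do not, or you lack either group, they remain a lead.

For your comparison, report total deaths, supported eagle kills and undetermined deaths against the number of foxes of each colour, and put the feathers in a column of their own.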